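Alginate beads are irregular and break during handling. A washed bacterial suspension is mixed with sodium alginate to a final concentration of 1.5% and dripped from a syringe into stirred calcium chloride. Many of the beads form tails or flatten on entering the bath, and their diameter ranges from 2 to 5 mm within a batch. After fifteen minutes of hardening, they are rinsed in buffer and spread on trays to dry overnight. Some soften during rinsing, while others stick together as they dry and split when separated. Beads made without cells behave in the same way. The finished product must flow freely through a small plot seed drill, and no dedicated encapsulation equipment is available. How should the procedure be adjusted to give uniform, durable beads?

The mixture is probably too thin to hold its shape, and the rinse is probably removing calcium. Since cell-free beads fail too, optimize without bacteria.

1. Raise the alginate to 2 to 2.5%, hydrate it overnight and add 5 to 10% starch or kaolin to support the beads during drying. Sieve out lumps.
2. Drip about one drop per second through a vertical, blunt 20 to 22 gauge needle, using a pump or constant-height reservoir.
3. Start 5 to 10 cm above the bath and stir without a vortex. Raise the needle if tails persist, and lower it if beads flatten.
4. Harden for 30 to 60 minutes in ten volumes of 0.1 M calcium chloride.
5. Rinse in sterile water or 10 mM calcium chloride. Phosphate and citrate strip calcium, so keep them out of the cell wash too. Soaking a few beads in your buffer and in water for 30 minutes will reveal any damage.
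6. Blot, dust with talc and dry in a single layer on mesh under moving air below 30°C, shaking occasionally.

Expect wet beads of around 3 mm, shrinking to 1.5 to 2 mm. Sieve them, test them in the drill and store them airtight, adding more filler next time if they crumble. Check survival by dissolving a sample in 2% sodium citrate and plating.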